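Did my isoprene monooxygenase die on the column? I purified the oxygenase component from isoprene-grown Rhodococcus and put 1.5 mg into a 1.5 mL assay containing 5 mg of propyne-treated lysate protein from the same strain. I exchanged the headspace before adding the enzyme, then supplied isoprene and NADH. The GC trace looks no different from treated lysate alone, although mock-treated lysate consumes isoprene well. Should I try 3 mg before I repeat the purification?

Try less. You are at 0.3 mg of oxygenase per mg of lysate protein, and even 0.25 can hide an active preparation. Surplus oxygenase probably ties up the lysate's scarce partners, especially coupling protein, leaving fewer working complexes.

Start at 0.1 × lysate protein mass, which is 0.5 mg for you, and also run 0.125, 0.25 and 1 mg. That ratio rests on little evidence, so you need the whole series. Keep the lysate at 5 mg.

Run a buffer blank, treated lysate alone, and mock-treated lysate with and without 1 mg of oxygenase. A drop in that last pair shows that the preparation inhibits. Equilibrate with about 200 ppmv isoprene at 30 °C, start with NADH, and sample every 3 minutes for 15 minutes. Subtract the treated lysate rate and divide by the milligrams added, using only doses that respond proportionally.

If everything stays flat, add ferredoxin and coupling protein equimolar with the oxygenase, keeping lysate as the reductase source. Then check for the γ subunit and two irons per αβγ unit.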